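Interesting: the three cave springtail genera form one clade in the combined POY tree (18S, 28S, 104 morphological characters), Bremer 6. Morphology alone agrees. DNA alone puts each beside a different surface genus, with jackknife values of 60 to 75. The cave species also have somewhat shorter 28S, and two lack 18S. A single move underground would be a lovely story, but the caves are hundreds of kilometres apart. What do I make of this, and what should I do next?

My best bet is separate colonisations, with convergent cave morphology outvoting the DNA. Eye loss, depigmentation, long appendages and slender claws evolve together repeatedly, so Bremer 6 could be one adaptation counted several times.

Rerun morphology and the combined matrix without those characters. If the clade dissolves, convergence is likely. If unrelated characters, such as chaetotaxy, still hold it together, take it seriously.

POY chooses alignment and tree together, so it can also shift nucleotides to suit morphology or group similarly short sequences. See whether the clade survives with positions fixed by secondary structure, only ambiguous regions optimized, and any lost helix coded once.

The DNA support is only modest, so check that too. Split 28S into homologous fragments, keeping different helices apart and ensuring unsequenced ends aren't counted as deletions, and try maximum likelihood on an alignment without the variable regions. Compare 28S alone, and obtain the missing 18S if possible.

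Even a real clade wouldn't prove one descent, since a widespread surface ancestor could have entered several caves before disappearing.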